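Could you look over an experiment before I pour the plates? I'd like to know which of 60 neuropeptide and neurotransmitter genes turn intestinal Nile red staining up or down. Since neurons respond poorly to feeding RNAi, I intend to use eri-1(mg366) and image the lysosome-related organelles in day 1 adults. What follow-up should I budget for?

Budget for retesting every hit in N2, with four biological replicates compared against N2's own vector control. Many eri-1 effects only shrink there, but some change sign, so the screen alone cannot settle up versus down. Repeat any sign changes in both strains together, using the same cultures and stage-matched worms. Don't assume that a flip shows neuronal action, because that explanation is still conjecture. Read weaker hits as usual. When a flip holds in healthy animals, report both directions and let a mutant or rescue determine the gene's role.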